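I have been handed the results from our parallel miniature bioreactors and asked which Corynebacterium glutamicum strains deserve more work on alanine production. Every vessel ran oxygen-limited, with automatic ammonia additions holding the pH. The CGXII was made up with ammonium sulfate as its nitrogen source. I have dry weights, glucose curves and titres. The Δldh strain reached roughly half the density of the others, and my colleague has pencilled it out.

I should rerun parent and Δldh in replicate, with and without 5 g/L filter-sterilised urea, at identical stirring, aeration and volume. Blaming lost NAD+ regeneration is tempting, but our recipe lacks urea, and adding it can restore roughly parental growth. Small vessels also dose ammonia in response to acid, so a weak acid producer receives less nitrogen. That explanation is unproven and the evidence is thin, hence my controls. Meanwhile I will shortlist by titre divided by dry biomass, checking absolute titre too. Once growing properly, this strain could win in fed-batch.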